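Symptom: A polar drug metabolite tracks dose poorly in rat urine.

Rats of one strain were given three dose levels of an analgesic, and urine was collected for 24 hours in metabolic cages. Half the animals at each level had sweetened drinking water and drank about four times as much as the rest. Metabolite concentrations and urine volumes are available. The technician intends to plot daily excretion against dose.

A quick reading of concentration would mistake the heavy drinkers for less exposed animals. Volume correction can add more noise than it removes when uniformly kept rats produce similarly dilute full-day samples. Here, drinking differs fourfold within each dose level, so there is substantial dilution to remove. Proceed as intended. Multiply each concentration in micrograms per millilitre by the animal's 24-hour volume in millilitres, and fit the resulting daily amounts against dose. Mark the two drinking groups on the plot to show any difference that remains.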